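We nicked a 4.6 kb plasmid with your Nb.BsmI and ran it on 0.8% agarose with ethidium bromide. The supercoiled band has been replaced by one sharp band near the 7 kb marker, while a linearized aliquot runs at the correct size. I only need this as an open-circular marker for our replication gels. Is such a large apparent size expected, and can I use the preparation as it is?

Yes, that is expected, and the preparation is suitable as an open-circular marker. A nicked plasmid is a relaxed ring that moves through agarose more slowly than linear DNA of the same length, so a linear ladder cannot tell you its size. Running near 7 kb is reasonable for a 4.6 kb open circle. Loss of the supercoiled band, with one sharp product distinct from your linear control, indicates complete nicking without appreciable double-strand cutting.

You can load it as it is. To keep a stock for repeated use, I would do the following:

1. Stop the reaction with EDTA to about 20 mM, or heat it at 80 °C for 20 minutes. Purification is unnecessary for a marker.

2. Store small aliquots at −20 °C. About 50 to 100 ng per lane is plenty with ethidium bromide.

3. Load it in the same buffer as your replication samples, ideally beside uncut and linearized plasmid so that all three forms are identified. Its position against the ladder will shift with agarose percentage, voltage and ethidium concentration, so include it on each gel.

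If your replication gels are read by autoradiography, the unlabeled marker will not appear. Stain and photograph its lane beside a ruler before drying, then align the images using the wells. Also, on gels run without ethidium bromide, relaxed closed circles migrate at or very near the open-circular position, so a replication product that matches your marker is not necessarily nicked.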